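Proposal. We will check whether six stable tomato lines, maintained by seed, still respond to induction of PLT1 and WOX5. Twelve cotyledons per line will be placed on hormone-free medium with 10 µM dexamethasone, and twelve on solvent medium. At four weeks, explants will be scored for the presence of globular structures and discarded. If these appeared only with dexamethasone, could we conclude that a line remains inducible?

Review. Strong stimulation with an early readout can mislead, because the condition that starts best may finish worst. In rolling circle amplification, DNA packed with dye sites shines first but is overtaken by sparsely labelled DNA, probably owing partly to quenching between neighbours.

Something of that shape will occur here. These tomato lines stall at the globular stage on dexamethasone medium, and anyone wanting plants should accept fewer embryos from an alginate bead, loaded at 10 µM and set on the upper leaf surface.

However, the stall can distort a conclusion only if that conclusion depends on later development. You ask whether the switch works, and your lines are kept by seed. An arrested globule answers that question perfectly well. Structures on induced explants, with none on controls, would show that the line remains inducible. I support using the medium as proposed.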